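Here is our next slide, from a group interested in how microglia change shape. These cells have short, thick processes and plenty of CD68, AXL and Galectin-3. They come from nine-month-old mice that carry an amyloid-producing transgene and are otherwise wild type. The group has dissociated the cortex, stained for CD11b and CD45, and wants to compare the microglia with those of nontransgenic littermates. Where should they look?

A cell's position on this plot comes from how much of each antibody it binds. When microglia develop without Arp2/3, they can look just like these yet remain CD45-low, with some losing enough CD11b to escape the usual gate. But notice the genotype. Our mice have intact Arp2/3, and their cells are responding to amyloid, where CD45 often rises. So go ahead conventionally. Take live singlets, exclude lymphocytes, monocytes and neutrophils, and gate CD11b-positive cells with low to intermediate CD45. Then compare intensities mouse by mouse, expecting some cells to shift upward.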